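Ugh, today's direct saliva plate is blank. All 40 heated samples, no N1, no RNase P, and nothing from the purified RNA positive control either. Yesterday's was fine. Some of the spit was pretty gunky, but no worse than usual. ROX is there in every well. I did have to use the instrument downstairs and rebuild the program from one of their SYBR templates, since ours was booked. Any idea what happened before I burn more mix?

My bet is the rebuilt program. A SYBR template usually has no reverse transcription step and may read only the SYBR/FAM channel. That would lose N1, even in the control, and hide RNase P if it uses another dye. Gunky spit can't explain the purified control failing, and ROX only shows that mix reached the wells.

Compare today's run file with yesterday's before pipetting anything:

- Check for the RT hold, typically 50 to 55 °C for 10 to 15 minutes. If it's missing, you need a fresh plate, because cycling has killed the enzyme.
- Check the reporter dyes and raw traces. Some instruments save all channels, so reassigning dyes may recover the curves.
- Check that data collection is on at every anneal/extend step, and that temperatures and cycle number match.

Missing RT alone usually leaves RNase P, since the common assay also detects genomic DNA. If that channel was read properly and is still flat, or the programs match, suspect primers, probes or enzyme left out of the mix.

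Then test just the positive control, water and two of yesterday's good samples with fresh mix, ideally on your own instrument. If that fails, try new reagent and control aliquots. Keep today's samples cold, or at -80 °C overnight, and save a verified probe template downstairs for next time.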